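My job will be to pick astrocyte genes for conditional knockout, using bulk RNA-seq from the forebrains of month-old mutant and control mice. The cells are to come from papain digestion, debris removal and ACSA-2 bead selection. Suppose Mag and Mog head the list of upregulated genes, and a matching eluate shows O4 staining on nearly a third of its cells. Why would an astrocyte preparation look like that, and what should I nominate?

I know that this happens: ACSA-2 selection from young, myelinating mouse forebrain can bring along a large O4-positive population, although the data on its size are thin. I cannot say why. Some oligodendroglia may display the ACSA-2 antigen, or cells and myelin fragments may get trapped nonspecifically. Neither explanation is established.

The consequence is clear anyway. Bulk RNA includes whatever was collected, so more oligodendroglial material in mutant samples could make Mag and Mog look induced with no change in astrocytes.

I would stain eluates from both genotypes, gating on live, nucleated singlets. For mostly debris or doublets, I would clean up better. For intact O4-positive cells that are common or unevenly distributed, I would prepare new samples, removing them on anti-O4 beads before selecting astrocytes. That should help under either explanation. I would split one suspension to check recovery and whether Mag or Mog falls against an astrocyte marker by qPCR, moving to fluorescence sorting if either disappoints.

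Even after depletion, myelin genes can top the list. I will nominate neither gene until in situ hybridization places its transcripts inside astrocytes.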